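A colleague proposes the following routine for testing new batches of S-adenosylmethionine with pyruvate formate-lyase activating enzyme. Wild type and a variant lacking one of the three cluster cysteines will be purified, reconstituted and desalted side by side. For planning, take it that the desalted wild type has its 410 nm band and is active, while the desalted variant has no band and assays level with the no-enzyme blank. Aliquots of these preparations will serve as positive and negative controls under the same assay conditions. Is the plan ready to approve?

Yes, the single variant is a suitable negative control for this work.

A single ligand substitution causes trouble when the protein remains active after reconstitution. That happens in Thermotoga maritima LarE, where such variants show nearly wild-type absorbance and keep about two-thirds of the coupled-assay signal. Double and triple substitutions are then needed to find an inactive protein.

The deciding fact in this proposal is that the variant lacks both the band and the activity after it has been reconstituted. It has already had its opportunity to acquire a cluster. Wild type treated alongside has its cluster and works, so a failed reconstitution or a dead assay cannot account for the difference. More substitutions would add cloning without improving the control.

The routine can proceed in the ordinary way.

1. Purify both proteins with the same buffers and timing, so that their handling is comparable.

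2. Reconstitute them in parallel under anoxic conditions with DTT, excess iron and a sulfur source, and desalt both into the same buffer.

3. File the spectra and activity readings described in the outline with the preparation record. They document that the control is valid under these conditions.

4. Divide both preparations into sealed, single-use aliquots and store them protected from oxygen, so that the positive control keeps its cluster.

5. For each new reagent batch, run wild type and variant at equal protein concentrations beside a no-enzyme blank. Include wild type with the current reagent batch as the reference, and keep the reactions anoxic.

6. Compare the wild-type rates for the new and current batches against the laboratory's usual acceptance limit, using the variant and blank to show background.

Approve the plan as written, with the single variant as its negative control.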